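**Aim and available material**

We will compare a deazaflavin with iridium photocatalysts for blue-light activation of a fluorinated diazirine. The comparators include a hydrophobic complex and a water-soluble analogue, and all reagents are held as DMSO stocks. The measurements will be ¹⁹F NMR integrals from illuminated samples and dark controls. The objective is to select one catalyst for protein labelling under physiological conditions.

The natural first design would put every catalyst in 1:1 DMSO/water. We will not base selection on it, because photoexcited deazaflavin transforms DMSO into dimethyl sulfone and thereby decomposes sooner, biasing its apparent activity downwards.

**Primary comparison.** Deazaflavin and water-soluble iridium will be compared in PBS, pH 7.4, with DMSO restricted to 2% stock carryover. Hydrophobic iridium will be assessed in 1:1 DMSO/water. All samples will contain 10 µM catalyst and 100 µM diazirine and be argon-sparged for 10 minutes.

**Outcome.** After 1, 2, 5 and 15 minutes at 450 nm, we will add 100 µM 4-(trifluoromethyl)benzoic acid. Percentage conversion will equal 100 × (1 − R/R₀), with R and R₀ denoting illuminated and dark diazirine-to-standard ratios. Ranking will use times before completion.

**Sensitivity analysis.** Since evidence for the bias's magnitude is limited, each catalyst will also be run in the alternative medium, without pooling results. Stalled samples will be examined for lost absorbance and a sulfone ¹H signal near 3.1 ppm.

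**Decision.** Final selection will require successful protein labelling in aerated buffer.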